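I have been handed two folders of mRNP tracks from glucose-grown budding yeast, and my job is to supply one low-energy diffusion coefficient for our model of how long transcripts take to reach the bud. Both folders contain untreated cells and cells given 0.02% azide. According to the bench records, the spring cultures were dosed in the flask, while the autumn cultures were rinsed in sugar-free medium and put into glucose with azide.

Most people would pool the folders, since the dose matches. But I should expect dosing in the flask to remove about two thirds of the mobility, and dosing after a rinse only about one third. My transit times, which scale as 1/K, could differ twofold through handling alone. Stronger cytosolic acidification without the rinse may be why, though that link is only correlative. I will calculate K(treated)/K(untreated) separately for each folder and give the model two labelled values. Before calling either an energy effect, I need both treatments repeated together, with ATP, pH and volume measured.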